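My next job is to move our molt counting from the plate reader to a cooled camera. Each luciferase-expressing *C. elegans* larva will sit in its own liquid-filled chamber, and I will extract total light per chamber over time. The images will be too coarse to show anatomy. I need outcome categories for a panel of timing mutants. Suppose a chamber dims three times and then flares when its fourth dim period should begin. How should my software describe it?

A dim period reports that a larva has stopped swallowing luciferin, so it is only an indirect sign of molting, and an attempted molt may not produce one. In the liquid well assay, *lin-28; lin-46* double nulls that flare in place of the fourth dip have a pharyngeal cuticle shedding defect. A ruptured vulva also gives more light. My camera can't separate these, so automatic labels such as "burst" or "stopped molting" would claim more than I had measured.

I'll have the software number the dim periods in order and mark a flare that replaces one as a suspected defective molt. The shedding link isn't established for my chambers or for other mutants, so the most important design requirement is being able to get each worm back out.

After the flare I'll stop imaging and mount those worms, along with normally dimming siblings from the same run, keeping their chamber numbers. Differential interference contrast will let me score attached mouth cuticle, pharyngeal tearing and vulval rupture. I'll build chambers that open individually and assign final categories after seeing the heads.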